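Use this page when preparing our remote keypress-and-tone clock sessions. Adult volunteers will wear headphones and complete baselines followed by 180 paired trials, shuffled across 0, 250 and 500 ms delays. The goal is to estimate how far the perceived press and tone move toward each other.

1. Plot each volunteer's trials untrimmed, looking for clusters at the other event. Occasional wrong-event answers shift means just as perceptual binding does.

2. Compare binding models by AIC with one that draws a fitted share of answers from the other event. Work person by person, because that model can win pooled fits while losing for most volunteers.

3. Flag those it fits best. Expect roughly a fifth, probably from confusing press and tone.

4. Report results with and without flagged volunteers, since they may also have real binding.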